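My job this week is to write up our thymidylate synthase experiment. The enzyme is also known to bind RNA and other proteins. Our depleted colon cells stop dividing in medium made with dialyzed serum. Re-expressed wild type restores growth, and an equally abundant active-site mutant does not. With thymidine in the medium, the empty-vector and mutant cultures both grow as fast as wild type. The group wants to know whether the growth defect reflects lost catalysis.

I would normally hesitate over a conclusion resting on one failing mutant. When an enzyme has binding functions, an active-site substitution can damage those too, and a strong band cannot tell me which loss caused the phenotype. In that situation I would disable the enzyme through different mechanisms and look for an inactive version that still rescues.

Here the thymidine cultures answer that concern. Cells convert thymidine to thymidylate through thymidine kinase, bypassing the synthase. The supplement supplies the reaction's product without replacing the missing protein or any of its contacts. Since even the empty-vector cells recover fully, a lost binding function is not what holds their growth back. The mutant's failure has the straightforward explanation that it cannot make enough thymidylate.

I will go ahead with the ordinary analysis, calculating growth rates for each independent experiment and comparing the three lines with and without thymidine. I will show the expression blot alongside them and conclude that growth in unsupplemented medium requires the enzyme's catalytic activity. No further mutants are needed for that claim.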